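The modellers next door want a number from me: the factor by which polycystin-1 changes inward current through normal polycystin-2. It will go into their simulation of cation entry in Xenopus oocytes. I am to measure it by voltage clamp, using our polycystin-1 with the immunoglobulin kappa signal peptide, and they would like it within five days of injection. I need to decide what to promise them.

Five days would leave me dividing by noise. Wild-type polycystin-2 gives no detectable current at days 3–5 and takes about a week to appear.

Using the faster gain-of-function mutant, F604P, would point their simulation in the wrong direction. I expect a factor near two for wild type, but below one for the mutant's inward current. That probably reflects the mutation, although the mutant's lower dose could play a part.

So I'll inject 90 ng of wild-type mRNA per cell, with or without polycystin-1, and keep the cells shaking for seven days. Other cells will get water, or wild type mixed 1:1 with dominant-negative D643K mRNA. I'll clamp at −50 mV in buffered 100 mM NaCl with no added calcium and read inward current at the end of a 400 ms step to −100 mV.

Once the signal exceeds same-age water controls and D643K suppresses it, I'll subtract the water mean from both groups and divide the co-expression current by the current from polycystin-2 alone. I'll promise the number after day 7.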